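Fixing a fruit fly's brain is meant to hold its neurons as they were in life. On certain clock neurons, however, it removes the thinnest protrusions, probably because it stabilises them poorly. Amplifying the stain cannot recover them, and seeing what is missing takes an unfixed brain. More signal is no help once preparation has changed the object.

Exercise

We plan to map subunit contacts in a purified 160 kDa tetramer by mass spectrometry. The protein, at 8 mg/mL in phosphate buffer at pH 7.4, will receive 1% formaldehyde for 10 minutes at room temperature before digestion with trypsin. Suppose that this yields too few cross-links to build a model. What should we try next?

Solution

The step that captures the structure can also disturb it, because molecules keep moving as bonds form. The tetramer corresponds to the neuron, and chasing more links to brightening the stain. Here the damage adds material, and extra fixative risks adding more. Links between separate tetramers could then be modelled as native contacts.

At this protein concentration, the 1% formaldehyde used on cells can already cause aggregation and disrupt assemblies within 10 minutes. Most links may still look plausible. The fly worker can omit fixation, but we need links, so we should change reagent. BS³ at 1-10 mM leaves X-ray scattering curves essentially unchanged for up to an hour.

Start with fresh 1 mM BS³, a molar excess of 1 × 160 ÷ 8 = 20. Quench portions at 15, 30 and 60 minutes with 50 mM Tris, pH 8. Choose the earliest that shows enough linkage on a denaturing gel and whose scattering overlays that of untreated protein.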